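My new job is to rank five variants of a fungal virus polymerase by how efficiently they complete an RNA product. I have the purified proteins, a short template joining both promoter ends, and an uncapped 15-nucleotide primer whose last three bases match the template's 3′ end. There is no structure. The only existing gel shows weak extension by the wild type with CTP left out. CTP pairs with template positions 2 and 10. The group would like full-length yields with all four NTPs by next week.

The ranking depends on the primer working in the complete mix, and that gel does not establish it. If this enzyme holds base 2 in the incoming nucleotide (+1) site and sequesters base 3, my primer goes one base too far. It could extend weakly until CTP is present, then fail, probably because CTP takes the +1 site. I might call every variant defective at finishing RNA when none had started. Adding matches for stability would not solve that.

First, since I cannot look up the template's position, I will compare overlaps. I need a 14-mer with two matches, identical except for the missing final base.

Second, I will test both primers on wild type in the original partial mix, that mix plus CTP, and all four NTPs. This is the deciding test. If CTP erases the three-match product while lengthening the other, I will use two matches.

Third, I will run no-primer reactions and reactions with a dinucleotide complementary to the first two template bases, following both with a labelled NTP. Dinucleotide extension separates a priming problem from dead protein. An empty no-primer lane cannot clear CTP, which could bind without starting a chain.

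Fourth, I will verify the stall with only CTP withheld. Primer length plus last position copied minus overlap gives 14 + 9 − 2 = 21 nucleotides. A band near 23 could reflect misincorporation.

Only then will I rank the variants, using equal protein, matched reaction times and a dinucleotide control for each. I will record long product and its share of all extended primer. If two long bands appear about ten nucleotides apart, I will score them separately, since they may represent stopping before and reading through the bound 5′ hook.

Support for the overlap effect is slim, and competition is an inference. My enzyme may let its template slide and accept both primers, which the comparison will reveal.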